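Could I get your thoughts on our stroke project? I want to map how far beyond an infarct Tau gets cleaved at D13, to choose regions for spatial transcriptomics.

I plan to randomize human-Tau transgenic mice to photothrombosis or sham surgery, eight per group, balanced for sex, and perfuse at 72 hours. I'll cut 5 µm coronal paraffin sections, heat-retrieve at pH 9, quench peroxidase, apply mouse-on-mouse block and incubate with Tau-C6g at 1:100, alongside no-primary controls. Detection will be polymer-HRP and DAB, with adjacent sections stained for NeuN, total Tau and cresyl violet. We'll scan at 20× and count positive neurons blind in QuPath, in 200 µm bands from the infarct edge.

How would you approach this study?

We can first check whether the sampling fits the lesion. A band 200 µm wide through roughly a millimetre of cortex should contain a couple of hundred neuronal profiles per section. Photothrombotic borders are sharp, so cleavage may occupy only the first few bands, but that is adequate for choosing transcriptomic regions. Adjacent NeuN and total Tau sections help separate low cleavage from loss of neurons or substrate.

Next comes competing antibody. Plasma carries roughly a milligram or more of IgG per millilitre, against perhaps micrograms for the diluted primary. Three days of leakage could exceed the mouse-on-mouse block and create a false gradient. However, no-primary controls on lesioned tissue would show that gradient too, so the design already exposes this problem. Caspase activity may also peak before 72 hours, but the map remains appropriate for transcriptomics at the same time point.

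That leaves the primary itself. If a neuron turns brown, what shows that Tau-C6g has bound cleaved Tau? The antibody recognizes only a short terminal sequence, and fixed, heat-retrieved brain offers many other potential targets, especially where an infarct has activated proteases. Omitting the primary removes correct and incorrect binding together. Shams lack the injury and still carry human Tau, so they cannot separate the two either. We could count a reproducible gradient that has nothing to do with D13. Cross-reaction is not certain, but only tissue without the epitope would clearly expose it.

I would therefore hold the cohort until we have stained 72-hour infarcts from a few Tau-knockout mice beside transgenic ones, with identical pH 9 retrieval and antibody at 1:100. We map only if the signal is present in transgenics and absent from knockouts. Otherwise, we use denaturing blots of dissected regions, with Caspase-6-cleaved recombinant Tau and knockout lysate as controls, accepting a Tau-sized band absent from knockouts as evidence and treating no band as inconclusive.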